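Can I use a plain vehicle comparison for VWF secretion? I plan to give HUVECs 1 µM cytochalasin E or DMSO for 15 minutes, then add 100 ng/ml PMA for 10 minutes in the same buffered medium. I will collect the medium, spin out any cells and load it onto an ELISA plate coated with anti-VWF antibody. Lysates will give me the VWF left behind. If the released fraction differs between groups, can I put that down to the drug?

Yes, the vehicle comparison answers your question.

The time to worry about anti-VWF antibody is when it shares the medium with living, secreting cells. It hinders VWF release in its own right and prevents strings from forming. In PMA-stimulated HUVECs, combining it with cytochalasin E also sharply increases contacts between Weibel-Palade bodies, which the drug alone does not do. People who use it as a label during stimulation can therefore blame the drug for something that takes both agents.

Your antibody is on the ELISA plate. By the time it meets any VWF, secretion is over and the cells have been removed, so it cannot have influenced what they released. You have no need for extra groups with and without antibody.

For each well, divide the VWF in the medium by the sum of the VWF in the medium and lysate, allowing for volumes and dilutions. Include unstimulated wells for basal release, match the DMSO, and repeat on independent cultures. Run the assay as planned and attribute a reproducible difference to cytochalasin E.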